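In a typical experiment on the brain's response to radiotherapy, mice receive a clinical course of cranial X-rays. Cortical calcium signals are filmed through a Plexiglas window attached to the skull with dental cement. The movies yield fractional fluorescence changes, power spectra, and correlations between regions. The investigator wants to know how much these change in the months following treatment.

A hasty before-and-after result could report a damaged window as a damaged brain. To see why, let a be transmission, B background, and F₀ resting fluorescence. The camera reports aΔF/(aF₀ + B), which is the true ΔF/F₀ divided by 1 + B/(aF₀).

Anything that raises background relative to transmitted fluorescence therefore lowers apparent activity. Irradiating an implanted window can degrade its optics, so treatment may alter both the true signal and the divisor. One measurement cannot determine both. Baselines and shams do not supply the missing information, because neither involves an irradiated window.

The solution is to keep treatment from reaching the divisor. Randomize age-matched mice, deliver radiation or sham anesthesia with no implant present, and fit windows to both groups once they are well enough. After recovery and acclimation, compare hemoglobin-corrected signals between cohorts at matched animal and window ages, forgoing the individual baseline.

The evidence for window damage is limited, and its size is unmeasured. Check the optics yourself by recording raw fluorescence, reflectance, and vessel sharpness at unchanged settings in every session.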